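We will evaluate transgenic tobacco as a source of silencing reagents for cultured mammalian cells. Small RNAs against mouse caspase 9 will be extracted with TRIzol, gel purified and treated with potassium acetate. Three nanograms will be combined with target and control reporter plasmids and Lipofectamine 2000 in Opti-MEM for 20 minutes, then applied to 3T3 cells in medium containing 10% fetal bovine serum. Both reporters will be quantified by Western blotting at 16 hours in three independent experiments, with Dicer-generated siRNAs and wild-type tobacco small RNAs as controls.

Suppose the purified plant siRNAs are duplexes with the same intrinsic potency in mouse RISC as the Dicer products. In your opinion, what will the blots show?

The straightforward expectation is that equally potent duplexes, delivered at the same dose, will silence the target equally well. Three nanograms is roughly 0.2 pmol, or about 0.4 nM in an assumed 0.5 mL well, which is a workable dose against a cotransfected reporter.

Could nucleases in the serum destroy the plant siRNAs first? That would require the RNA to be exposed before uptake. Here it is complexed with Lipofectamine in Opti-MEM before meeting serum, and the lipid shields it during the few hours needed for entry. Duplexes are also more resistant than single strands, and the Dicer products face the same medium. Serum degradation is therefore unlikely to hide activity or skew the comparison.

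The straightforward expectation holds. At 16 hours, the caspase 9 target reporter band should be clearly weaker with the transgenic plant siRNAs than with wild-type tobacco small RNAs, and reduced about as much as with the Dicer products. The control reporter should remain similar across lanes.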